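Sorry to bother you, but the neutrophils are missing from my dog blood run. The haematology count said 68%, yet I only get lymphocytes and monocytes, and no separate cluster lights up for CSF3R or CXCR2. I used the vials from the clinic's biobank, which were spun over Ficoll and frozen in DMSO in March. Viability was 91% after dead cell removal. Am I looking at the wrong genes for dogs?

Your genes are reasonable choices for dogs. The neutrophils were almost certainly removed before sequencing: they pellet with the red cells in Ficoll, and biobanks keep the mononuclear layer. The few that carry over survive freezing poorly and would be lost during dead cell removal. The 68% describes whole blood, so lymphocytes and monocytes are just what these vials should give, and your run remains usable as a PBMC dataset.

If you need neutrophils, another vial won't help. I would do the following:

1. Collect 2 to 3 ml of fresh EDTA blood, keep it at room temperature and start within about two hours.
2. Skip Ficoll and lyse the red cells with ammonium chloride buffer for 5 to 10 minutes. Wash gently at 300 g in calcium- and magnesium-free PBS with 0.04% BSA.
3. Confirm neutrophils on a quick stained smear or cytospin, add RNase inhibitor and load promptly without freezing.
4. Rescue low-count cells, because neutrophils contain little RNA and can be mistaken for empty droplets. In Cell Ranger, include introns and set force-cells generously, then start filtering at around 100 to 200 genes per cell.
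5. Identify them using CSF3R and CXCR2 together with low RNA counts and low MHC class II. S100A8 and S100A12 help, but also mark monocytes.

If same-day loading is impossible, pilot immediate fixation with a kit that doesn't depend on human or mouse probes. For the March samples, the haematology counts still give you neutrophil abundance.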